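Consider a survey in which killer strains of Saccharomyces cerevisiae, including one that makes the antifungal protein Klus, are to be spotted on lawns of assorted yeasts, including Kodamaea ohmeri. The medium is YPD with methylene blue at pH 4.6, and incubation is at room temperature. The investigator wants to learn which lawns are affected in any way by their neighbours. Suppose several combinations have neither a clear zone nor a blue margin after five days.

**1. Why is it too soon to call those combinations unresponsive?**

Clearing reports inhibition and blue staining reports death, so a living, growing lawn can change without registering on either. Under these conditions, the Klus producer DSM-70459 causes a late white halo on K. ohmeri LESF 1474. Elongated cells are enriched there, with no clearing, staining or measurable loss of viability, and the halo needs the Klus-encoding satellite RNA. It is not established that other strains do likewise, but any that did would be misclassified by this survey.

**2. How should the plates be read?**

Record clearing and staining on day five, continue incubating all the lawns, and score white rings separately. This is the step that matters most, since a discarded plate cannot reveal a late response. Include DSM-70459 on LESF 1474 as a positive control and use its halo to set the endpoint. If that pair is unavailable, begin with inspections every two days for two weeks. Describe a plate that stays blank as "no killing or halo by day N; cell shape not assessed."

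**3. What must be done before interpreting a ring?**

First, distinguish altered shape from dense growth. Use a counting chamber to tally elongated and normal cells from the ring and distant lawn across replicate plates, looking for a greater elongated share in the ring.

Second, measure survival, since halos occur both with and without killing. Dilute each sample to 1,000 cells/mL, spread 100 µL on YPD, and compare colony counts after three days.

Third, spot the producer beside a toxin-free derivative. Growth on YPD containing 5.0 µM cycloheximide cures the Klus producer and is the first thing to try for other satellite-encoded toxins. It cannot remove a chromosomal gene. Confirm loss of the satellite RNA and of killing on a sensitive lawn. If the ring persists, do not assign it to the lost toxin. If it vanishes, report it as satellite-dependent.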